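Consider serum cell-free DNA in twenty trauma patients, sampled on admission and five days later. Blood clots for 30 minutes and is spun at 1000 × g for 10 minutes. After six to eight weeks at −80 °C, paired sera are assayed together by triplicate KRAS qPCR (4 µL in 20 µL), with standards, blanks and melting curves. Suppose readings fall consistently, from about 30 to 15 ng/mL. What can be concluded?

The KRAS assay counts amplifiable copies of an ordinary genomic sequence, which the standards convert into a DNA concentration. It needs only a short intact target, so it tolerates fragmented DNA well. At 30 and 15 ng/mL, 4 µL of serum holds roughly 36 and 18 haploid genome copies. Individual wells will scatter, but triplicates across twenty pairs can readily resolve a twofold change.

Could the weeks in the freezer have produced the fall? Storage would have to destroy about half the targets in the later samples while sparing the earlier ones. At −80 °C, nuclease activity is effectively halted, and little loss is expected over two months. The members of each pair also differ in storage time by only five days, and it is the admission sample that has waited longer, so any decay would slightly shrink the observed fall. Handling is a similarly poor explanation. Clotting time and centrifugation are fixed, each pair is assayed together, and small differences between operators would add scatter without pushing patient after patient in the same direction.

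We can conclude that serum cell-free DNA roughly halved between admission and day five in these patients, a drop of about 15 ng/mL. This is consistent with an early release of DNA after injury that then subsides. Report the median within-patient ratio with its confidence interval, and test the change with a paired method such as the Wilcoxon signed-rank test.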